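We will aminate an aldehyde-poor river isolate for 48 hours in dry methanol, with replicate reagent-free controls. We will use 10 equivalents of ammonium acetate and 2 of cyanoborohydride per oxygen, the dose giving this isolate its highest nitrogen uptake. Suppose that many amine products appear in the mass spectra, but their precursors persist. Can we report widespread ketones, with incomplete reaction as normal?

Modest yield despite surplus treatment can mean that a step has been overdone. Overnight extraction of blood spots, for example, can inexplicably lose malaria DNA that a brief one recovers. Your reaction has its own unexplained decline, with five times your dose roughly halving the nitrogen-containing signal.

That requires being past the optimum, however, and you will be sitting on it. Partial conversion is expected there. A week would convert more while recovering less carbon, and your claim does not need it.

Go ahead with the usual interpretation. Search for gains of 1.0316 Da per ketone, and accept products whose product-to-precursor ratio clears a threshold set from the controls. Report the abundance as an approximate lower bound, since surviving precursors can include both unreacted ketones and ketone-free isomers.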